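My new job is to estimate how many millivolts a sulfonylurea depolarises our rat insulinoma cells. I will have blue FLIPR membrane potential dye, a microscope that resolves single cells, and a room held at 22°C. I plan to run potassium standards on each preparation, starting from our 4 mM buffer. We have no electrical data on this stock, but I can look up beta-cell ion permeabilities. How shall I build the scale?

Ordinarily I would feed those permeabilities into Goldman-Hodgkin-Katz, but that would tie my scale to somebody else's cells. Some HEK cultures come out a third to a half low that way, while a Nernst fit above 10 mM K⁺ gets within about a tenth of voltage clamp. Perhaps our cells will behave similarly, provided potassium governs their potential over the steps.

I'll use 14, 28, 56 and 112 mM K⁺, swapping out sodium and keeping dye and quencher level. After removing background, I'll divide each 30-second plateau by baseline to get F/F0. Fitting ln(F/F0) against ln(K/4) for these four steps, with an intercept, gives the apparent charge |z| as the slope.

My main test is whether that lands near the dye's 0.7. If it reaches 1, I'd suspect I was shrinking the responses. If it falls well under 0.6, I might be doubling them or worse. Either outcome, or a bend in the plot, means booking the patch rig. With a straight line around 0.6–0.7, I'll calculate the drug's effect as ΔV = (25.4 mV/|z|) × ln(F/F0).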